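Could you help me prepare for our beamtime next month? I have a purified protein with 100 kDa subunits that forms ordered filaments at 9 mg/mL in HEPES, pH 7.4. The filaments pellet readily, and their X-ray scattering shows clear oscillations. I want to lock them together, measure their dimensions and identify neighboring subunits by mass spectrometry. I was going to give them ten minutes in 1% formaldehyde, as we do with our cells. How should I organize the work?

Use bis(sulfosuccinimidyl)suberate, or BS³, in place of your cell fixative. Ten minutes in 1% formaldehyde can disorder purified filaments and produce aggregates that inflate their apparent dimensions. With 1-10 mM BS³, scattering generally stays almost the same for as long as an hour.

1. Make the BS³ solution immediately before use in your HEPES buffer, keeping Tris and other primary amines out.
2. Start at 1 mM for 30 minutes. Molar excess equals mM reagent × kDa protein ÷ mg/mL protein, so yours is 1 × 100 ÷ 9, or about 11-fold. Reduce the reagent for more dilute preparations. Finish with 20-50 mM Tris, pH 8.
3. Keep formaldehyde as a last resort, at 0.1% (33 mM) for 10-20 minutes, followed by 500 mM Tris, pH 8. Shape is largely retained within that window, though you should expect roughly a half to a seventh as many identified links as at 1%.
4. Sample several times in a pilot, and run a denaturing gel with an untreated lane. Do not heat formaldehyde samples. Take the mildest adequate condition, and try another reagent before adding more formaldehyde.
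5. Pellet some untreated filaments and put the supernatant through the same reaction. Subtract its scattering at each matching time to remove the contribution of unassembled protein.
6. Superimpose the corrected treated and untreated curves. Discard any condition that washes out your oscillations or lifts the signal at q below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴ points to large, compact aggregates.
7. Exclude links that also occur in the supernatant, then test the remainder against a Cα distance of about 30 Å if you have a model. Agreement alone cannot show that the filaments survived, because damaged ones also give mostly plausible links.

Experience with these conditions extends to just one filament system and a few globular proteins, so do run the pilot. Do not count on methanol-free formaldehyde, glutaraldehyde or gel filtration as remedies, since they remain untested here.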